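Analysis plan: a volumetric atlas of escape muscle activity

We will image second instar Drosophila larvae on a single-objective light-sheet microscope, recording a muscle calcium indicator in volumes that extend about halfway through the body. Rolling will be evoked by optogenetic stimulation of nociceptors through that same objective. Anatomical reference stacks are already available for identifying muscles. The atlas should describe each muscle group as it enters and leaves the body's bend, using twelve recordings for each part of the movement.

**Trigger and sample size.** Pooling twenty-four rolls would not fill both halves of the atlas. Larvae roll toward the side where nociceptive input arrives, so we expect roughly 80% of recordings to capture muscles contracting into the C-bend. Volumetric acquisition does not recover relaxation occurring beyond its depth.

Nociceptor stimulation will therefore supply the recruitment data. For relaxation, we will add a cohort with activation of the downstream Goro command neurons, which can produce both views. If that line is unavailable, we will allow six rolls per relaxing recording, or about seventy-two in total.

**Acquisition and classification.** We will aim for about 60 volumes per second to resolve rotations lasting roughly 1.6 seconds. Every roll will receive independent labels for direction and visible phase. Counts will be tabulated by trigger before exclusions, and contracting and relaxing views will be analyzed separately. Equal clockwise and counterclockwise totals will not be accepted as evidence of equal phase coverage.

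**Activity and timing.** An activity call will require both brightening and shortening. Tracked ΔF/F in several identifiable muscles should increase on approach to the bend. Time will be converted to phase = (t − t0)/T, where t0 marks centering of a middle segment's ventral midline and T is the interval to its next centering. Only contracting views will contribute onsets. Disappearance into the crowded bend will not be scored as an offset.

**Validation.** Homologous muscles should activate almost together across segments. Recruitment should run ventral to dorsal on one flank and dorsal to ventral on the other, mirroring when direction reverses. Muscles without a signal will be listed as undetected in the observed phase.

**Limitations.** The expected proportion has narrow support, and its attribution to stronger illumination of nearby nociceptors is a hypothesis. We will revise recording targets from the first sessions, estimating the Goro cohort's yield independently.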